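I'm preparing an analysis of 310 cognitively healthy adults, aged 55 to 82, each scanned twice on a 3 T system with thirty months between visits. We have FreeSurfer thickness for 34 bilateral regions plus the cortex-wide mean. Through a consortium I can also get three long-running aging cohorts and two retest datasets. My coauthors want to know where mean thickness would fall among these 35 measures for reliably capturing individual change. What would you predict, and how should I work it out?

Most people would start by sorting the measures by retest error and declaring the mean the winner. That counts the noise removed by averaging but ignores the true slope variance removed with it. Betting on last place because motion affects the entire cortex also fails, since real thinning is shared across regions too. I would expect the middle of your list or somewhat higher. That is only a loose expectation, as regional rankings agree poorly between datasets and the spatial correlation of errors is not well established.

Here is how to find out.

1. Put every dataset through longitudinal FreeSurfer. Expect to lose roughly 0.25 in reliability if you use the cross-sectional output.
2. In the aging cohorts, keep people resembling yours who have four or more scans over more than four years. Regress out nonlinear age, sex and scanner effects, and fit personal slopes in percent per year. Their variance is S. It will run about a tenth high from residual noise, while selective dropout works the other way. Your own thirty-month slopes are too noisy to substitute.
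3. In the retest sets, keep pairs separated by days to weeks, since same-session pairs can understate error. E is half the variance of their percentage differences.
4. Calculate S/(S + E/T) for all 35 measures. T totals the squared deviations of scan times from their average, so yours is 1.25² + 1.25² = 3.125. Rank follows S/E, so look at both before explaining any position.
5. Run all six pairings of aging cohort and retest set, and give your coauthors the spread of ranks. Wherever someone has at least three scans, see whether their squared slope standard error resembles E/T for their schedule. The formula presumes linear change and errors independent between visits.

Even a high rank will probably mean poor reliability at thirty months, particularly for participants under sixty. A further scan at five years would raise T to 12.5, helping much more than intermediate scans or a switch to mean thickness.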